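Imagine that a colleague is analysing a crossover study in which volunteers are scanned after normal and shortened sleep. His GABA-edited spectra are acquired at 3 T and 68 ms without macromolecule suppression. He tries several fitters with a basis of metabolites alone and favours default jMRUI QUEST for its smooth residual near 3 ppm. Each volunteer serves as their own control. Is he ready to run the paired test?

Subtracting the two editing conditions leaves GABA and co-edited macromolecules together at 3.0 ppm, with another feature close by at 3.2 ppm. Given no macromolecule component, default QUEST can widen GABA across both. That smooths the residual, although the estimates can track grey matter worse than those from visibly imperfect fits. Pairing removes only errors that are the same at both visits, and he has not shown that these are.

He should put a Gaussian into the basis at 3.0 ppm, scaled to two protons and 14 Hz wide at half maximum, and analyse its sum with GABA. This restores QUEST's tracking to the level of other fitters, though the peak may stay too broad. He therefore needs to see the components, baseline and residual over the mean spectrum from 2.8 to 3.4 ppm. Coverage of 3.2 ppm calls for capped-linewidth refits of about 20 spectra, including both visits. A baseline bulging into the peak calls for a stiffer one.

If values only rescale, he can run the test. If ranks change or the sleep conditions shift unequally, he should refit everything without either fault and report both paired results.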